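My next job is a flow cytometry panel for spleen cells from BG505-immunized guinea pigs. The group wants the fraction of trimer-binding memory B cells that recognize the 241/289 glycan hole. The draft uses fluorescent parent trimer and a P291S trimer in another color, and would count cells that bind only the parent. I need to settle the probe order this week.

What else could land in that gate? In BG505 neutralization assays, P291S defeats some guinea pig C3/V4 antibodies, although they bind outside the hole. I do not know whether soluble probes will treat B cell receptors the same way, but if so, my hole frequency would be inflated.

I therefore want S241N, P291S and T465N as separate probes, plus N339A and the 357–360 variant. I can stain split aliquots, pairing each variant with parent trimer, and check the probes on VRC01-coated beads. Split tubes will not give me each cell's complete profile, so I will also index-sort cells and express their antibodies.

Clones that lose S241N binding but keep both C3 variants are hole candidates. They need imaging, because the 241 knock-in blocks some fusion-peptide antibodies. Clones that keep S241N but lose P291S and N339A suggest C3/V4. Neither 357–360 nor T465N can name a site alone, since each affects several antibody classes.

I will order all five variants and label the gate "P291S-sensitive" until the clones have been checked by mutant-panel neutralization.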